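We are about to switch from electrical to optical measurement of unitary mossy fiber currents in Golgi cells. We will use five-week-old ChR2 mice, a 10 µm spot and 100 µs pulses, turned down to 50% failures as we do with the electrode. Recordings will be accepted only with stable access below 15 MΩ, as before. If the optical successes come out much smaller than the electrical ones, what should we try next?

Poor access is the usual suspect for small currents, but you apply the same limit to both methods.

I would look at the threshold rule that you are carrying between techniques. Such a rule works when the stimulus merely triggers an event that then runs to completion. If the stimulus also shapes that event, working at threshold can shrink the thing you are measuring.

Your electrode launches a spike that reaches a resting terminal at full size. Your light acts on the terminal itself, where a weak photocurrent probably causes slow depolarization and reduced calcium entry. Optical successes could come out two- to threefold smaller, and you might wrongly blame unhealthy ChR2 fibers or a different fiber population.

Before changing mice, try more light in the same small spot. Release near optical threshold need not be all-or-none, and successes can resemble miniature currents with long, variable delays. Other groups' experience is mixed, so treat this as something to test. Record 80–100 trials at each of several rising energies for every terminal. If this is the explanation, successes should grow toward your electrical values and then level off as their timing tightens. That initial growth doesn't by itself mean a second fiber, although another step after the plateau is suspicious.

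Measure at the lowest energy where amplitude and failures have both settled, even if about 15% of trials still fail. Then displace the spot in 2 µm steps to confirm that the response is lost within about one diameter.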